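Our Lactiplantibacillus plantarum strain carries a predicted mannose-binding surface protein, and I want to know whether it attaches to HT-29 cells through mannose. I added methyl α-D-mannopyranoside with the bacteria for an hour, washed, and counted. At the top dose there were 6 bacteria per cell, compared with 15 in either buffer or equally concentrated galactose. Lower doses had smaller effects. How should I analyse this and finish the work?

You can treat this as straightforward competition. The readout becomes unreliable when the added substance holds a bacterium with one region and a host cell with another. Full-length recombinant adhesins sometimes do that, and they then have to be shortened until they bind only the host. Your competitor is a single small sugar, which occupies one binding pocket and cannot span two cells. There is nothing to redesign.

Divide the treated count by the galactose count, giving R = 6/15 = 0.4. Inhibition is 100 × (1 − R), or 60%. Repeat the titration with independent cultures, keeping galactose matched at each concentration, and see whether the effect levels off. Check that the highest dose leaves the bacteria viable and the monolayer intact.

If the pattern holds, report that attachment is partly mannose-sensitive. Any adhesion remaining at the plateau may depend on other adhesins. The sugar could block any mannose-binding protein on the strain, so assigning the effect to your particular candidate calls for deleting its gene and restoring it.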